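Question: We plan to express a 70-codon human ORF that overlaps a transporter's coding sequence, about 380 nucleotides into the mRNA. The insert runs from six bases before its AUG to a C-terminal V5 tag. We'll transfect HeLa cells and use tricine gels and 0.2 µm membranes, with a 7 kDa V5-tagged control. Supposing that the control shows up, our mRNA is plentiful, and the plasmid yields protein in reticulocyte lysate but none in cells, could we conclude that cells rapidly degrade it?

Best answer: Most people would first ask whether so small a protein went through the membrane, but a visible 7 kDa control would answer that.

I'd look instead at where your insert begins. You are testing a reading frame cut away from almost everything that normally precedes it. A start codon can need more than its local context, and a message lacking the rest may accumulate perfectly well while ribosomes scan past the intended start. Why this happens isn't known, and the evidence is limited to a single gene.

You have kept six of about 380 upstream bases, so your blank lane could reflect poor synthesis, which you would be misreporting as rapid destruction. The lysate seems to exclude that possibility, but a short-leader plasmid that fails in cells can still be a good template in an extract.

So no, you couldn't conclude that yet. Native upstream sequence can raise an internal ORF's output even when it brings competing AUGs along, and that gain can be clear with plasmids, smaller with transfected mRNA and reversed in lysate. Make one construct extending to the transcript's 5′ end, and another like it with any upstream AUGs mutated. Transfect both beside your original, and measure protein and mRNA. If the same protein appears at similar mRNA levels, instability alone can't explain its earlier absence. To test for skipping, tag the product of a downstream AUG in another frame, using identical 3′ sequences throughout. A skipped start should give more of that product and less microprotein. Finally, check that mutating the microprotein's own AUG removes any band you recover.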